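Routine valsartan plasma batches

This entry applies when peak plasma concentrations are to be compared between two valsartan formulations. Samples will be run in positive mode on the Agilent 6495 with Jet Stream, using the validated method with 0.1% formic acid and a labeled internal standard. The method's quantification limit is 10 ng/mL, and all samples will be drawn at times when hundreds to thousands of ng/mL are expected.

Formic acid is the usual positive-mode additive, and its drawback for sartans is lost sensitivity. On one or more Jet Stream 6495 instruments, most give only about a tenth of the signal they would with 1 mM ammonium fluoride. That matters near the quantification limit. These samples will lie far above it, so the drawback has no bearing on the result.

1. Prepare the mobile phases as validated. Extra response would raise standards and samples alike and leave the calculated concentrations unchanged, while a new additive would require further validation.
2. Add the labeled internal standard to samples, calibrators and controls before extraction, because it corrects for variable recovery and ion suppression.
3. Run calibrators and quality controls with every batch, so that concentrations rest on that day's response.
4. Dilute and repeat any sample above the top calibrator, following the validated procedure, because the curve cannot be extrapolated.
5. When the controls pass, report the concentrations and keep 0.1% formic acid for the next batch.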